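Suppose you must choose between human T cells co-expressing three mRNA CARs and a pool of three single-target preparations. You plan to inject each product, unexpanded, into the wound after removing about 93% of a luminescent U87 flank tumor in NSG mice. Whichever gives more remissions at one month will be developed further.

**Would a tie mean equal potency?**

No. Here, unexpanded cells lacking any CAR eliminate most or all tumors, hiding differences.

**Does expansion solve this?**

Only partly. Activate and expand every preparation for about five days, but expect controls to clear roughly half.

**What should decide the choice?**

Dose on days 0 and 5 after surgery, adding mRNA a day beforehand. Compare log bioluminescence over days 2–8 between products and against same-donor mock cells. That window isn't established for every CAR design, so record late outcomes and choose using both.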